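When estimating synapse numbers from light-microscope reconstructions of filled axons, it is unsafe to count every swelling as one synapse wherever it lies. In superficial pyramidal cells of cat visual cortex, almost all boutons in local and distal clusters form synapses. On the straight segments linking the main axon to distal clusters, many swellings do not. Expect roughly half to be synaptic there when very small swellings are included.

The nonsynaptic swellings are bulges containing mitochondria but no vesicles. Conventional light microscopy shows the bulge but cannot resolve a synapse, which electron microscopy (EM) identifies by its vesicles, cleft and postsynaptic density. Why these bulges occur on linking segments is unknown.

Check how much your result depends on them:

1. Reconstruct the axon at 100×, tallying cluster boutons and linking swellings separately. Include the very small swellings.
2. Recompute your result, weighting cluster boutons by about 1 and linking swellings by factors from 0.4 to 1.
3. Where the conclusion holds throughout, report the range. For a single estimate, the first factor to try on linking segments is about one half. Size rather than location may predict which swellings form synapses, so halving a count that already excludes tiny ones could undercount.
4. Where the conclusion changes, verify samples from each compartment by serial EM. Re-section them at 60 nm and score each mapped swelling for vesicles and a postsynaptic density. This removes false counts from the sampled stretches. Keep the results separate by swelling size, cell and myelination, since a pooled fraction may hide differences.

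Whole-axon totals should change little, because linking segments carry few swellings. The distinction matters most for conclusions about the linking segments themselves, such as how much output an axon delivers between clusters.

The shortfall is established for horseradish peroxidase-filled superficial pyramidal cells in adult cat primary visual cortex. Other species, areas, layers, cell types, ages and labels are untested, so treat one synapse per swelling as an assumption to check there.

By default, count the two compartments separately, take cluster boutons as about one synapse each, and report linking-segment synapses as a range.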